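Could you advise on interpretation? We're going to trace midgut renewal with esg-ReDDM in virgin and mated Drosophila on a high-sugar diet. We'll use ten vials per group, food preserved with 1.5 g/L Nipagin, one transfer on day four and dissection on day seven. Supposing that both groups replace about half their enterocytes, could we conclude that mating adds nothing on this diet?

Your conclusion assumes that the controls are at rest, although their living conditions will diverge from those of the treated flies. Two groups can agree because each has been stimulated by something different.

Full replacement normally takes about four weeks, so half in one week is suspiciously fast for virgins. Sugar might contribute, but virgin vials can also grow microbial slime, probably because they have no burrowing larvae. That can raise renewal enough to hide a real mating effect, so the result alone wouldn't support your claim.

Inspect the food daily for a glossy film. If you see any, run both groups on the original regime and on 3 g/L Nipagin with transfers every one or two days, keeping sugar and solvent equal. Check that this trial dose clears the film and leaves survival and laying normal. If virgin renewal drops and a difference emerges, husbandry probably explained the tie. To say that mating adds nothing appreciable, you need clean virgin vials and a confidence interval excluding a meaningful increase.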